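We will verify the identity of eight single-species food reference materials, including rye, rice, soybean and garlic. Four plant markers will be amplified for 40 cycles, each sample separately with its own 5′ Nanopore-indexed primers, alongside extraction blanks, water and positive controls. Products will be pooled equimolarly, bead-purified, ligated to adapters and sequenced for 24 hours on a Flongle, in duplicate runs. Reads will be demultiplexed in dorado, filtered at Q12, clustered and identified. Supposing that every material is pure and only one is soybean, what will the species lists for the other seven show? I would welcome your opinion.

Let's follow a soybean molecule and see where it could acquire another sample's identity. Before tagging, it could stray into a neighbouring tube, and 40 cycles would amplify it. But it would compete with abundant authentic template, and our blanks should reveal any general contamination.

During PCR, it receives its index in its own tube. We then pool, purify and ligate without further amplification, which removes the main opportunity for index swapping. End repair and ligation can still create occasional mixed or joined molecules.

At the pore, errors could make us misread the index, but Nanopore indices are long and well separated, so a damaged one usually goes unclassified. We might roughly expect misassignment of a tenth of a percent or less, spread over several donor species and four markers. With equimolar pooling, no sample overwhelms the others. Those scattered reads would need to form a supported cluster to count as an identification, so we should apply an ordinary minimum cluster size, checked against the controls.

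We should therefore expect each of the seven lists to show its own plant, sometimes resolved only to genus by a given marker, and no soybean. A few stray soybean reads may appear in the raw data, but they would be background and would not indicate impurity.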